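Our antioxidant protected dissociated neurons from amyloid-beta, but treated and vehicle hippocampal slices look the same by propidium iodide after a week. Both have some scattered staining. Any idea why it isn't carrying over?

My best bet is that amyloid-beta isn't killing enough cells in the slices for you to see protection. Scattered propidium iodide (PI) staining is common in healthy cultures, and slices, with their glia and diffusion barrier, often tolerate doses that kill dissociated neurons. The key comparison is amyloid-beta plus vehicle against slices given no amyloid-beta. If those match, the antioxidant hasn't really been tested yet.

I'd establish the injury first. Let slices recover for 10 to 14 days, take a baseline PI image and exclude damaged ones. Then try roughly 1, 5 and 10 µM freshly prepared Aβ42 oligomers, checking the same batch on dissociated neurons. For interface cultures, put a small drop on top as well as dosing the medium. Use serum-free medium without antioxidant supplements if the slices tolerate it, since serum and standard B-27 can mask both injury and rescue. Include 50 µM NMDA for a few hours as a positive control for death.

Timing is the next suspect, because microglia clear dead cells and a single look at one week can miss an early wave. Image at days one, two, three and seven with fixed settings, quantify CA1, CA3 and dentate separately, and finish with NeuN counts. Save the medium at each change for LDH.

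If amyloid-beta does cause clear damage and there's still no rescue, look at drug exposure. The compound may oxidize, bind serum proteins or penetrate poorly. Pretreat for a day, replenish daily, and try one, three and ten times your effective culture dose, with drug-only controls. Protection against a titrated peroxide challenge would suggest that active compound is reaching the tissue, and that amyloid injury in slices depends on other mechanisms.

If you can't get reproducible death, switch to spine density or synaptic puncta, which usually respond at lower doses. You could stain any slices left from this run for those now.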